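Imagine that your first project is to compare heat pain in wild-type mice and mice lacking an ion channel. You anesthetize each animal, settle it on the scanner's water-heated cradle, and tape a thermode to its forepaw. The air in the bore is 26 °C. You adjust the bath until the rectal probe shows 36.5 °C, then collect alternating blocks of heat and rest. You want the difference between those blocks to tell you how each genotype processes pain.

Now, what is the belly experiencing during rest? Heat escapes from nearly the whole mouse and is replaced through one small patch. That patch exceeds core temperature by roughly the net heat deficit divided by the product of contact area and conductance per unit area. On an ordinary cradle, it can sit at 44 to 47 degrees while the back is around 35. Nociceptors begin responding at 40 to 42. Your cradle may rival your thermode.

So take thin fiber-optic probes and calibrate them inside the magnet. Once the core is steady, read the interface above the pipes, at mid-trunk and at the front, along with the back, scalp and air. Never average those sites.

If contact is above about 39, warm the surroundings. Ideally, lay the mouse on a grid in a chamber with air near 36, and verify that rectum, back and belly stay within half a degree of target.

Will your activation grow? Pain in one place can inhibit responses elsewhere, but that is unproven for cradle heat in fMRI. You would have to compare both arrangements.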